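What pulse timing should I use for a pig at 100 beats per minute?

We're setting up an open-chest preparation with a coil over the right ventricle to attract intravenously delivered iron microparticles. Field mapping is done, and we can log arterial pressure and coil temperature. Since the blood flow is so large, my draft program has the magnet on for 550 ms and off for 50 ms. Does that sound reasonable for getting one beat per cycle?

Swap those numbers, so that you have 50 ms on and 550 ms completely off. Your draft favors retention, but such a brief break is likely to give almost no capture. The working explanation is that the iron needs time to come loose so that the next pulse can throw it against the muscle. Filling the long break with a weak current defeats that too, so put up with losing some iron.

Deal with gathering it beforehand. Run the coil continuously while you inject and for the following 30–60 seconds, and only then begin square pulses. Twice the gathering current is a sensible first amplitude, though that rule comes from rats. Make sure that the current actually drops to zero and that your core has low coercivity.

Judge success from synchronized arterial beats, since switching corrupts the ECG. Large-animal evidence is sparse, so confirm the timing in your own preparation. Washout may be less limiting in a bigger heart, and coil overheating could end the run within a couple of minutes, so watch that temperature channel.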